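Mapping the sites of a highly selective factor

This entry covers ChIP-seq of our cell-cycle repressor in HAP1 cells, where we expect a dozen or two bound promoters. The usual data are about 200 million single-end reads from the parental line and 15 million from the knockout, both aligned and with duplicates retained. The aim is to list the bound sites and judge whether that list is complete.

Most people would first give MACS2 everything and trust its scaling. At this imbalance, that can forfeit roughly half the peaks obtainable from smaller subsets.

1. Measure fragment length, L, by cross-correlation, for use in step 4.
2. Generate five 20-million-read subsets (`samtools view -b -s N.1`, with N from 1 to 5). Approaching the control's depth is the essential step.
3. Call subsets and full library against the knockout at q = 0.05, preferring the subsets if they find more. Always compare, because the supporting evidence covers one factor and early MACS2.
4. Call the subsets again with `-p 0.001 --scale-to large --nomodel --extsize L` to admit weak candidates.
5. Keep those consistently passing an irreproducible discovery rate of 0.01 across all pairs, since most candidates are noise.
6. Compare with step 3. Agreement argues against a threshold artifact, while disagreement calls for other depths.
7. Browse related promoters, recording additions separately, because faint sites can escape.
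8. Validate with a fresh biological replicate, since resampling preserves library artifacts.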